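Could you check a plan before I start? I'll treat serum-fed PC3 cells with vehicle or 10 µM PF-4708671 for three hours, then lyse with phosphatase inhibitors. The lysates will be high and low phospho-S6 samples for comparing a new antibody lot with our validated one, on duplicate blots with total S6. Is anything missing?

You're using an inhibitor as an off switch, and such tools often change more than their target. An inactivating mutation in the yeast lipid pump Drs2p, for example, also cuts the amount of pump obtained. That misleads when an outcome is attributed to the intended change alone.

Your drug does raise S6K1's Thr389 phosphorylation while blocking catalysis, whereas stress lowers both. It also lowers tubulin acetylation, possibly by depleting dephosphorylated S6K1, so that fall can't establish a need for catalysis.

All this may happen in your dishes, but you're asking whether two antibody lots agree on identical lysates. How the lysates came to differ can't affect that. Go ahead, load equal amounts, and compare the lots at the same dilution and exposure.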